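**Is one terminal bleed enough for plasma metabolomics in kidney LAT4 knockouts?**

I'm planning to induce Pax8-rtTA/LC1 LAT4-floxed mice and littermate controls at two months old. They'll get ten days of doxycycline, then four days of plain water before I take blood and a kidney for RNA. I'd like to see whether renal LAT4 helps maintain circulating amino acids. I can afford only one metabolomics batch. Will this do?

One bleed can do, but take it three weeks later. Your date falls when the RNA result looks excellent and the cortex has lost only about a third of its LAT4 protein. An unchanged plasma profile then would say little about life without the transporter.

Keep the ten-day course for everyone (2 mg/mL doxycycline in 2% sucrose, swapping bottles every two to three days). Put the doxycycline back on for days 28–30 and sample at five weeks, when around nine tenths of the cortical protein is gone. I wouldn't split the difference, as readiness at three or four weeks hasn't been established in adults.

Protect your single batch by taking a few mice per genotype first. Isolate cortex, because including medulla would exaggerate the depletion. From each piece, get mRNA and a membrane western normalized to β-actin, with loss calculated as 1 − KO/control. If protein alone is still up, retest in two to three weeks. If both are up, check recombination and redose. If both are about 90% down, bleed the rest and send the plasma.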